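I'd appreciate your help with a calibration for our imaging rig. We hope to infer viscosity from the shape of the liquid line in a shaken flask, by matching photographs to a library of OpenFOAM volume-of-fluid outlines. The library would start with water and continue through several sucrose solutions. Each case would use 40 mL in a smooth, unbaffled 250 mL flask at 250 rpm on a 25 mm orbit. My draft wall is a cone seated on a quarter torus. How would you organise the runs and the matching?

Begin with the wall, because every library entry will depend on it. Your draft has a kink between base and cone. For water at exactly your settings, that kink lowers OpenFOAM's crest and tail, with the worst point about 15 mm low, and adds a shoulder that the real liquid lacks. Your matching routine could mistake those defects for a difference in viscosity. How large they become in sucrose solutions is unsettled, so don't subtract a fixed offset.

Instead, make the surfaces tangent. Measure the flask's maximum inner radius R, corner radius r and cone angle α from vertical. Let the base arc turn through 90° + α, and place the cone's lower edge at height r(1 + sin α) and radius R − r(1 − cos α). For water, the shoulder and most of the height error then disappear.

Extract each outline where liquid fraction crosses 0.5, moving inward from the wall if you find the nearly level trace of a film. Allow for a small remaining tail mismatch and a few millimetres at the crest when matching photographs. Generate the whole library on the tangent wall.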